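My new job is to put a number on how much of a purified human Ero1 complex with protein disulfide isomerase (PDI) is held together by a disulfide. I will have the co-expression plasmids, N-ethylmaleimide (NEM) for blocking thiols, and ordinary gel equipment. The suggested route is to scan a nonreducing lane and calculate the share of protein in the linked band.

A quick scan would have me calling the linkage minor when it may be the main form. These complexes contain the partners at about 1:1, yet run only about 15% linked after NEM. With PDI's a′ resolving cysteine, Cys400, changed to alanine, they run about 90% linked. Probably the wild type loses the bond while unfolding in SDS, but the mutation could instead be trapping a short-lived bond. My scan is a floor in both cases.

First I need equal loads, one reduced for the partner ratio and one blocked and unreduced for linkage. If linkage falls far below association, I will make C400A and C56A separately, co-expressing ERp57 as a guard against misfolding. Mutants and wild type will get 20 mM NEM for 10 minutes at room temperature, then 5 minutes at 95°C in nonreducing SDS buffer. The useful mutant is the one whose complex migrates like wild type, which for Ero1 is C400A.

Neither its value nor the ratio measures wild-type bonding. I will hand over all three numbers, with the wild-type one marked as a lower bound.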